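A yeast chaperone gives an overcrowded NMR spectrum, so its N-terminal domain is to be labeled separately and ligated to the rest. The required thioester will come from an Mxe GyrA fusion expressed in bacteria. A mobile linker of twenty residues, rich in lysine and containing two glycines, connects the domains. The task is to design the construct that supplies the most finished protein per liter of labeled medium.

Most people would consult a cleavage table and cut after a lysine. However, a junction that opens easily with thiol may also open with water during expression. At 25–37 °C, Lys, Arg and Gln junctions often forfeit close to half their material as a fragment that cannot ligate. Cooling to 18 °C limits the damage but also reduces expression.

Start instead with one of the glycines, and clone the other as a fallback. Expect roughly nine tenths or more to reach harvest intact, with good recovery despite the poor ranking. Capture the fusion on chitin in thiol-free buffer, then incubate at room temperature for at least 12 hours in strongly buffered HEPES, pH 7.4, containing 200 mM MESNA.

This default applies only to Mxe GyrA at flexible junctions, and even there findings differ. Rehearse it in unlabeled medium for six hours at 25 °C. Compare mass-corrected intein and fusion bands on a thiol-free gel, look for fusion left on the resin, and verify the thioester (+124 Da). Order isotope once a ligation near 1 mM gives enough active chaperone.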